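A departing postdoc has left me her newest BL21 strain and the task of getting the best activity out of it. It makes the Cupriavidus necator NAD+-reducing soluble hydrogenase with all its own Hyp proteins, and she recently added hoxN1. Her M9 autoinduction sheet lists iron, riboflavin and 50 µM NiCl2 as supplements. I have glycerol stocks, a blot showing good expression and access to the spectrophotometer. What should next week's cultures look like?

Hydrogenase activity does not necessarily climb with added nickel. For the soluble enzyme in this medium, 1 µM suffices whether or not there is a permease, and with HoxN1 present, 25–100 µM can substantially depress both activity and growth. Her 50 µM sits in that range, and a blot cannot tell me whether the protein works.

Still, I shouldn't just swap one number for another. The regulatory hydrogenase under IPTG induction can profit from as much as 100 µM, transporter included. That conflict is unexplained, experience differs from lab to lab, and the low optimum is only coarsely mapped. Next week must therefore be a dose comparison in this strain.

On paper, demand in µM is yield in mg/L over mass in kDa, so a guess of 16 over 200 gives 0.08. Incomplete import means the real need is higher. On the genetic side I'll change nothing. Surplus nickel cannot imitate HoxN1's two- to threefold benefit, and it would only partly cover for absent HypA and HypB.

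On Monday I'll make one batch of M9 containing 0.8% lactose, 2% glycerol, 0.1% glucose, 5% LB, 1 µM riboflavin and 100 µM ferric ammonium citrate. That evening I'll inoculate triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, plus her 50 µM for reference, and shake them at 23°C.

On Wednesday I'll read densities and collect pellets at hours 36, 38 and 40. I must be punctual, as the subunits can separate in older cultures. I'll break the cells under argon in buffer with 50 mM succinate, then assay with H2, NAD+ and 5 µM NADH to avoid the activation delay. Multiplying ΔA340 per minute by assay milliliters, then dividing by (6.22 × path in cm × mg protein), gives U/mg.

I'll keep the smallest dose that matches the best activity. If that is well below 4–7 U/mg, induction, harvest and lysis need attention too.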